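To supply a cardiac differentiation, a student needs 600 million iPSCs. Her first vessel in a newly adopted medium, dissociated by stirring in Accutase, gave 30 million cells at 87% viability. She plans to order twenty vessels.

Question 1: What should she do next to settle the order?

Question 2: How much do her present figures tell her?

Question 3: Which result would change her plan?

1. She should measure harvest recovery before ordering. Just before the next harvest, she should dissociate a well-mixed sample in a tube, unstirred, for the same enzyme time. Recovery is total harvested cells divided by the vessel total that sample predicts.

2. They describe only what reached the counter. Stirring could have destroyed half the cells without lowering viability much.

3. Recovery well below the old medium's would mean fixing the harvest before buying capacity. Equal enzyme time makes shear a likelier cause than overdigestion, which she can test with gentler stirring.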